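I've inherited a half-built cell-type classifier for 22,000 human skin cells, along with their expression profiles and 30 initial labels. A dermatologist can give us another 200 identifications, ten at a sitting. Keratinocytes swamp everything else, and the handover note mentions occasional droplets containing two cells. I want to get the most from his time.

Those droplets tempt me to request only fairly uncertain cells, say around the 75th percentile. Yet on clean data that habit generally trains a poorer model than random labeling, so it is no safe middle course. I'll filter doublets as a separate job. Then I'll calculate H = −Σ p log₂ p from each unlabeled cell's predicted type probabilities, give him the ten with the greatest entropy, and retrain after every sitting. Anything that still looks like two cells gets rejected on its own, while my selection stays at the top.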